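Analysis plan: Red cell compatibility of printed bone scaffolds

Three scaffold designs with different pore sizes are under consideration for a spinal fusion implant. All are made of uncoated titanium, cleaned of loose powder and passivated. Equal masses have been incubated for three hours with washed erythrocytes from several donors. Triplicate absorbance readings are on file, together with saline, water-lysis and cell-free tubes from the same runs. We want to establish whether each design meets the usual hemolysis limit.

An early verdict would understate damage, and could hide differences between designs, if the scaffolds went on changing the liquid after the test ended. That is the risk with reactive bioceramics, which should be read at both 1 and 24 hours against controls incubated equally long. Our scaffolds are passivated titanium, with no soluble phase or degradable layer, and will not appreciably shift the buffer's pH or ion content. We will therefore analyze the three-hour data in the standard way and schedule no extended incubation.

We will first verify that the saline tubes show minimal lysis and that the water tubes are fully lysed. After subtracting the cell-free readings, we will compute each tube's percentage as 100 × (A_scaffold − A_saline)/(A_water − A_saline), using that donor's controls. Triplicates will be averaged within donor, and each design will be summarized by its mean and standard deviation across donors.

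Designs below 2% will be classed as non-hemolytic, those from 2% to 5% as slightly hemolytic, and those above 5% as hemolytic. The report will state the contact time and loading.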